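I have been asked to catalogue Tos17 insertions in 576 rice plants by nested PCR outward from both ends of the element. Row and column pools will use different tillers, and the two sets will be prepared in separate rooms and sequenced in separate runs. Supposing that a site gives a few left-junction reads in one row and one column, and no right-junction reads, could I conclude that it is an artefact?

The obvious worry is leakage between libraries, but separate preparation and runs leave little route for a row's product to reach a column.

What bothers me is judging existence by yield after many different templates have shared a tube. Those that copy slightly worse fall further behind each cycle, and may never be read. In reptile blood surveys, primers meant for one parasite can favour its relative so strongly that a doubly infected animal looks singly infected.

My right junction could be hidden like that parasite, and the left one nearly so. Calling the site an artefact might erase a real mutant from the catalogue.

For maize Mutator, it is known that junctions are recovered at vastly different rates, even within one insertion, while the same insertion gives similar counts in separate pools. Differences in repeat and flanking sequence are probably responsible. For Tos17 this is only my suspicion, so I'll tabulate end ratios among two-axis sites and check whether their row and column counts track each other.

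I'll set the floor from unrelated pools, and provisionally call anything above it in both tillers germinal, from either junction and with no expected abundance. Progeny tests will deliberately include weak, one-ended calls.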